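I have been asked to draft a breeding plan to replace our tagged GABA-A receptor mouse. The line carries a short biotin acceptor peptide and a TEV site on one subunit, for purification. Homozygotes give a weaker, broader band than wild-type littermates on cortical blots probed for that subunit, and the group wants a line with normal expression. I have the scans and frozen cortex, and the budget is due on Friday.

Before pricing new founders, I need to know whether this line is short of receptor. Even a small tag can smear a band and weaken its signal at normal abundance. Blotting more mice would simply repeat that bias.

The TEV site lets me compare the proteins without the tag. I will make lysates without SDS, heat or cysteine-alkylating inhibitors, then split each one, including wild type, into TEV and mock aliquots. Once a pilot shows loss of tag signal and a single band near the wild-type position, I will denature and run all four conditions together, probing the retained portion of the subunit.

I will divide mean knock-in signal by mean wild-type signal for each treatment, using loading-normalized whole bands and confidence intervals across mice. TEV should leave wild type unchanged. A cleaved ratio near one, supported by immunostaining, removes this reason for replacing the line. A ratio that stays low makes a real deficit likely. Friday's budget will fund the digestion first and make new founders conditional on it.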